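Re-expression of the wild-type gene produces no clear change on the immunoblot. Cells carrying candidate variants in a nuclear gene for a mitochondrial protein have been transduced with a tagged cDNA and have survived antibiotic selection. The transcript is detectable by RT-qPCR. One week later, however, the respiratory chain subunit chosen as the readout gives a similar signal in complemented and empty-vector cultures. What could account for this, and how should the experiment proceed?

My first suspicion is that the construct isn't delivering functional protein to mitochondria, since antibiotic resistance and a transcript show neither translation nor import. An N-terminal tag can mask the targeting sequence, while a C-terminal tag can disrupt folding or assembly. Sequence the insert, check the isoform, and make an untagged version now.

Next, expression may be too low or confined to a few cells, and the qPCR may be detecting endogenous transcript. Use vector-specific primers with a no-RT control, then retransduce or sort if needed. One week may also be too short for complexes to rebuild, particularly in slow-growing cells, so harvest again at two to four weeks. Conversely, heavy overexpression can impair assembly, which calls for less virus or a weaker promoter.

The quickest way to separate these is one blot of healthy control, parental, empty-vector and complemented cells, probed for the candidate protein, the tag and several respiratory subunits. Include a control dilution series and don't boil the samples. If your chosen subunit isn't clearly low in the empty-vector cells, it cannot report rescue, and you need another subunit, enzyme activity or BN-PAGE. In fibroblasts with a mitoribosomal defect, for example, MT-CO2 sometimes stays normal despite complex IV deficiency, so try COX4 and complex IV activity. Alongside, stain for the tag and TOMM20 to see how many cells express the protein and where it goes. Remember that an N-terminal tag may be cleaved off during successful import.

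Then repeat with untagged cDNA at two or three viral doses, transducing healthy cells too to reveal toxicity. Maintain the cultures with pyruvate and 50 µg/mL uridine, and add a functional readout such as respiration or galactose growth.

If correctly localised, untagged protein still fails to correct a clear defect after a month, the variants may not be causal, or may act dominantly. Correcting them at the endogenous locus tests both possibilities, and I'd revisit the sequencing data at that point, including mtDNA sequence and copy number.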